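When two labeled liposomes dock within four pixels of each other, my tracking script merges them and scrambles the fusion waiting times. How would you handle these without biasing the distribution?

I'd treat them as right-censored observations. Follow each liposome while it is isolated, and when a neighbor docks within your exclusion radius, record that it had survived unfused until then. Simply deleting merged tracks biases the distribution toward short times, because slow fusers have longer to acquire a neighbor.

1. Set an exclusion radius. Start at five or six pixels, or wider if light from neighbors still reaches your measurement aperture.
2. Detect arrivals independently of the tracker. Subtracting a short running average of preceding frames reveals new spots. A second docking usually gives a lasting intensity step and a centroid shift, whereas fusion gives outward spreading and decay. Check a few dozen by eye, since mistaking docking for dequenching creates false events.
3. Censor the resident at the last clean frame and exclude the newcomer. Keep any fusion completed before that arrival. If your clock starts at a trigger such as a pH drop, exclude both members of pairs already present then, regardless of whether they later fuse.
4. Use a Kaplan–Meier estimate or a likelihood fit that includes censoring. Store a duration and an outcome for each liposome, and also censor those still unfused when the movie ends. Allow for a nonfusing fraction if the curve plateaus. Python's lifelines and MATLAB's ecdf both handle censored data.

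This assumes that a neighbor's arrival is unrelated to a liposome's readiness to fuse, which may fail if docking concentrates at receptor clusters. Repeat the analysis with radii of four, six and eight pixels, and compare with a sparser sample. Agreement suggests that any bias is small.

If you lose more than roughly 10–20% of tracks, dilute the liposomes two- to threefold and record more fields. For crowded movies you can't repeat, fit two Gaussians with fixed widths, anchoring the first at its position before the second arrived. That can rescue pairs separated by about a spot width, but I'd still censor closer ones.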